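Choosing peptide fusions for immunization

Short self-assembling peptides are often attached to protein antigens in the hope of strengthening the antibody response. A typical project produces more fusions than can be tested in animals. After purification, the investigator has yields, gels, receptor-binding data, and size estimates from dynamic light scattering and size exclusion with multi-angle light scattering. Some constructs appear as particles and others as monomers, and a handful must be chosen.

Undetectable assembly is insufficient grounds for rejection. A fusion that both methods call monomeric may be substantially more immunogenic than its parent antigen, possibly because weak associations are favored in crowded tissue. Unless a defined particle or oligomer-dependent epitope is required, reject constructs only for impurity, precipitation, low yield or lost native binding.

Two comparisons with unfused antigen may reveal what sizing cannot. The first is dissociation from immobilized receptor after equimolar injections. Plot ln(R/R0), the logarithm of the fractional response remaining, against time, and look for a slightly shallower slope across about six replicates. The second is lymph node retention after injecting comparably labeled proteins into opposite footpads. Follow this for at least 72 hours, because early rankings can invert. Both rest on limited evidence, and neither justifies exclusion.

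Assemble a varied panel that includes apparent monomers, preferring small or shielded scaffolds when candidates tie. Immunize with domain boundaries, dose and adjuvant matched to the unfused control. Neutralization, antigen titers and anti-scaffold titers then determine the choice and show whether the screens were informative.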